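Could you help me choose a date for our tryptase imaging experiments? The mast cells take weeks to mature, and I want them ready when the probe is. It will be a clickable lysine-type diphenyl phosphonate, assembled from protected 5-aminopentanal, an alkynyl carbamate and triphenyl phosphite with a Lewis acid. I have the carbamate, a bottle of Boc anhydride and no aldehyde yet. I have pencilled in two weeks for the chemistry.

Most people would first put two Boc groups on the amine to stop cyclisation, but that condensation yields 5% or less and would wreck your schedule. Use 5-azidopentanal with catalytic copper(II) triflate in dichloromethane, conditions suited to triphenyl phosphite, and expect roughly 60–70%. Keep the azide small-scale, shielded and undistilled, and exclude reductants during condensation. Then allow about three days for amine release with polymer-supported triphenylphosphine in THF, plus water. These yields have little precedent behind them, so fix the date only after a pilot has delivered the free amine.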